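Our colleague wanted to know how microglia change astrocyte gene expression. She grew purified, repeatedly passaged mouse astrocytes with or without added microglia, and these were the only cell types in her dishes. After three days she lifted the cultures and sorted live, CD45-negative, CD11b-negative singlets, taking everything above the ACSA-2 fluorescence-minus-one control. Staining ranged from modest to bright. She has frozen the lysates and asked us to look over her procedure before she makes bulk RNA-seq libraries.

Her gate is suitable, and she can make the libraries.

A broad range of ACSA-2 staining would deserve attention in freshly dissociated adult mouse brain. There, events of intermediate brightness bring neuronal and endothelial RNA through the viability, singlet, CD45, CD11b and O1 gates. The death of most neurons is no safeguard, since fragments can hold RNA too. With that material, she would use the different scatter profile of the intermediate events to help exclude them and would keep only the bright population.

Her dishes, however, held only astrocytes and microglia. They contained no neurons or vessels to supply the unwanted RNA, and her CD45 and CD11b gates deal with the microglia. The modestly stained cells are therefore reasonably read as astrocytes with less surface antigen. Discarding them would cost material and could bias the comparison if coculture alters staining.

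She should keep the threshold set by her control, process both conditions together and run the usual differential expression analysis. A routine look at Cx3cr1 and C1qa will check for microglial carryover.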